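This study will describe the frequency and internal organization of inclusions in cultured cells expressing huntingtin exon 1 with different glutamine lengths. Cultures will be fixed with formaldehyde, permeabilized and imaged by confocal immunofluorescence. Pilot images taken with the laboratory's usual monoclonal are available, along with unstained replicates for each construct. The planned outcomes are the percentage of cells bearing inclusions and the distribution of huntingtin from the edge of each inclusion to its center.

Both outcomes will rest on two antibodies applied to the same cells. A single clone is insufficient because it may overlook inclusions, or leave a center dark that another clone against the same domain labels readily.

**Reagents.** We will record each antibody's precise epitope. A rim-labeling clone, directed at the C-terminus or the mixed segment between the proline repeats, will be combined with a pure proline-repeat clone raised in a different species. Antibodies to the hydrophobic face of the N-terminal helix label inclusions weakly and will not serve as the partner.

**Staining.** Epitope retrieval will be omitted because it may alter the contrast under examination. Untransfected cultures will define background. Several proline-repeat clones will be tested on every construct, since a clone that works at one glutamine length may fail at another.

**Measurement.** Inclusions will be identified in either channel, with each object counted once. Intensity profiles through the center will be used to classify each as ringed, filled or unlabeled for each antibody. Frequency will be 100 times the number of cells with an inclusion in either channel, divided by the number of cells examined. Single-channel frequencies will also be given, because the size of any undercount is unknown.

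**Decision rules.**

- A ring filled by the partner antibody will be reported as a difference in epitope availability between rim and interior, with general antibody exclusion considered unlikely.
- Rings with all clones will leave penetration, masking and epitope loss unresolved, even if a fluorescent tag shows central protein.
- Where only one stain is usable, we will report detection of that epitope at the rim and note that the pattern depends on the clone.

**Limits.** Intensity will not be taken as a direct measure of abundance or conformation. The expected patterns rest on limited, mostly qualitative imaging, and no inference about toxicity will be drawn.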